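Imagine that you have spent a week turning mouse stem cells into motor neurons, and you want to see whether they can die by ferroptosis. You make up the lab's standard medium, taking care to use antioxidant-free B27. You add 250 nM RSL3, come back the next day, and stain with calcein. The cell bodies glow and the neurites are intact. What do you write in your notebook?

Before you write "resistant," read the whole recipe. Motor neuron media often include β-mercaptoethanol, and that thiol can hide killing by RSL3. Yes, RSL3 hits GPX4 directly, downstream of cysteine, but it can be blocked anyway, whichever B27 you bought. So titrate RSL3 on sister cultures with and without the thiol. Replace the old medium, and keep the thiol out of that arm's drug dilutions. Judge sensitivity there, provided vehicle controls stay healthy and ferrostatin-1 rescues the death. Not every lab sees this protection, which is why you test both conditions yourself.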